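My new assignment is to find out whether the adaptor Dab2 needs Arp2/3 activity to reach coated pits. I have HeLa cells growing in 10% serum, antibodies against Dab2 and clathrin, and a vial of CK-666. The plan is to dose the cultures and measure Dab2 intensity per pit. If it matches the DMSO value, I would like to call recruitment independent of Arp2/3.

That claim needs the branches gone, yet mammalian cultures can keep plenty of them under CK-666 in 2–10% serum. Dab2 might be relying on the leftovers. I will give my cells about 18 hours in DMEM with 0.1% serum, followed by 4 hours of 200 µM drug in L-15 with 0.1% serum. My DMSO dishes get identical starvation. Inhibition in HeLa is then strong but incomplete, so I also need parallel platinum replicas to count coats touching branched actin. I will write "independent" only if Dab2 stays while those branches largely disappear.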